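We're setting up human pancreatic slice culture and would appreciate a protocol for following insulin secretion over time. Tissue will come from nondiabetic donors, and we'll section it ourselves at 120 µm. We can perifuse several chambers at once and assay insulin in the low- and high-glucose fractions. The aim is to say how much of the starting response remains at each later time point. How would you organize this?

The usual approach is to perifuse on slicing day and call that full function. Its flaw is that freshly cut slices have a lower stimulation index than slices rested for a day, and even score below ten-day cultures. Measured against that reference, your cultures would look unduly good.

1. Culture the baseline slices for 24 hours before testing. This is the change that matters most. It raises the index, although the ideal duration is still unsettled.
2. As a starting setup, put no more than three slices in 1 mL of medium per coated 35 mm gas-permeable perfluorocarbon dish, at 30 °C in 21% oxygen. Ordinary transwells may also serve.
3. Use medium with 5.5 mM glucose, 100 µg/mL soybean trypsin inhibitor, 10 µg/mL aprotinin and 10 µg/mL chymostatin, replacing it every 8–12 hours. These conditions come from long-term culture and aren't shown to improve recovery over one day.
4. Before every run, preincubate for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose, then flush for 90 minutes. Washing alone doesn't appear to substitute for the rest.
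5. Collect basal and stimulated fractions with the same glucose steps and time windows throughout. Divide stimulated by basal release to obtain the index.
6. Compare each later index with that donor's own rested value, since variation between donors is large.
7. Present absolute basal and stimulated insulin beside every index. Otherwise, a fall in basal release could pass for stronger stimulated secretion.

The low early index might reflect temporary cutting stress, or insulin escaping from injured cells. Neither explanation is confirmed, and it remains open which day better represents secretion in the donor. Resting helps your index comparison regardless.

Stain or fix a few slices on cutting day if you want starting viability and architecture, and book the first perifusion for 24 hours later.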